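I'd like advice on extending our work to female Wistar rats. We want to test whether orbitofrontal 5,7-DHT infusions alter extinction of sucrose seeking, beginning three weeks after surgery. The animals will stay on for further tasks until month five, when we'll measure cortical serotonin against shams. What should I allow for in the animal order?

Allow at least five additional rats per group, sharing the others' surgery batch, care and training. Pick them randomly when extinction starts, and compare lesioned with sham orbitofrontal serotonin then.

In male Lister Hooded rats, this region loses most of its serotonin by three weeks but can read normal after three months, despite earlier behavioral impairment. Whether female Wistars follow suit is unsettled, so compare early and final percentage losses using confidence intervals. Revise the surgery if the early loss is poor. If a large loss clearly fades, keep animals whose final values look normal.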